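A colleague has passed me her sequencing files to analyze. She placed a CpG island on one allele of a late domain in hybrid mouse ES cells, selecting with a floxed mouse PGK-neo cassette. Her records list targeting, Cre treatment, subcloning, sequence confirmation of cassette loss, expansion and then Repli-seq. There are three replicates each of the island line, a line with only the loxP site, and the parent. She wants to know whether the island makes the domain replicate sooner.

Mouse PGK would concern me if it were still transcribing in the domain at harvest, since it can bring replication forward by itself. That is when I'd want human PGK on a short transcript. Here Cre removed the cassette before the measurement, so nothing needs rebuilding. I'll run the ordinary analysis, computing allelic log2(early/late) in 50-kb bins, subtracting the homolog from the edited allele, and then subtracting the parental difference. A reproducible advance beyond that of the loxP line can be attributed to the island insertion.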